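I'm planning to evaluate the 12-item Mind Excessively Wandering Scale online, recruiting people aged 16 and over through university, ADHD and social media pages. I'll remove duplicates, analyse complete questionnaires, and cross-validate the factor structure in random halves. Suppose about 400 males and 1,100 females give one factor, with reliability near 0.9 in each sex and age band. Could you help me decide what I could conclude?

Your signal starts as someone's experience of mind wandering, and recruitment leaves behind people who never see or answer your advert. That limits population norms, but leaves a useful range of scores. Experience then becomes twelve ratings, losing unnoticed lapses and possibly picking up distress or response style. Removing duplicates discards only repeated information.

Keeping complete questionnaires could next lose disproportionately many males, younger people or inattentive respondents. To manufacture your result, though, those losses would have to be large and involve people whose answers fit together differently. With twelve short items, that is unlikely, and a shifted demographic mix hardly explains high reliability within every group. Just report exclusions by sex and age.

Finally, the ratings become correlations, which leave average levels behind. Groups could therefore share one factor and similar reliability while endorsing particular items differently. The random halves test stability within your sample, so they would not reveal this.

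Provided the factor fits in the held-out half, you can conclude that the scale is essentially unidimensional and highly internally consistent across the sexes and ages sampled, supporting a single total score. Before comparing group means, test invariance of loadings and thresholds, which your numbers should allow for sex. Test-retest reliability and diagnostic validity would need further data.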